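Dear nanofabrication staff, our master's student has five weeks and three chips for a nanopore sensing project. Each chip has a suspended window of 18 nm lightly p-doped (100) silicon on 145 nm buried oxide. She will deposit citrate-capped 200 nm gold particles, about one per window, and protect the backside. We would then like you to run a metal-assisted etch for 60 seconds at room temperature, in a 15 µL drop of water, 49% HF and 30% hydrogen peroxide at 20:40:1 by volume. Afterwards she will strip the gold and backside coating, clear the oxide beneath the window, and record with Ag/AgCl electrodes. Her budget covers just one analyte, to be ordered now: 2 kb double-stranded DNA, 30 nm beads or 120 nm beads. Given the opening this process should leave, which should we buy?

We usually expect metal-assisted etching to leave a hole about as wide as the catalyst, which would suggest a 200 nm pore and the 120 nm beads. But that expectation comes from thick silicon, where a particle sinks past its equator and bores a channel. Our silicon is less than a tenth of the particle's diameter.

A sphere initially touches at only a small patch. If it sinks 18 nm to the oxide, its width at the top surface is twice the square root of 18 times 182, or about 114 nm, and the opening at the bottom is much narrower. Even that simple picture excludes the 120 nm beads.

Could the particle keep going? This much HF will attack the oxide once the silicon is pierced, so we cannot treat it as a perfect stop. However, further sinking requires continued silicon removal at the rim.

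So far we have estimated only a width, while sensing depends on the whole open area. DNA about 2 nm across covers roughly a sixth of a round 5 nm pore, but less than a thousandth of an opening equally wide and a micrometre long. We therefore need the shape as seen from above, which our cross section cannot supply.

The recipe gives little warning here, since baths this rich in HF normally bore straight channels in thick silicon. It took an experiment on ultrathin films to show that this one behaves differently. At our roughly 160 mM peroxide, 200 nm gold moves laterally and cuts slits narrower than 10 nm that can run for micrometres. Those would suit none of the three analytes. Cutting the peroxide about eightfold while keeping the HF concentrated gives round pores around 4 to 5 nm.

We should buy the 2 kb DNA and request a 60 second etch in water, HF and peroxide at 160:320:1. That setting is established over only a limited range of conditions, so she should inspect the first chip by SEM for elongated openings. If she finds them, we should halve the peroxide before committing the other two.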